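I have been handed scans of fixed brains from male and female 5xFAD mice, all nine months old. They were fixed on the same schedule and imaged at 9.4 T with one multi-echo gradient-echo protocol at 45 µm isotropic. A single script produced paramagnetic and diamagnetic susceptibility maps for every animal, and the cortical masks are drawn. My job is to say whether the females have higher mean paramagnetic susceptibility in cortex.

Every brain was acquired at 45 µm and reconstructed the same way. I would worry if voxel size differed between the sexes. In fixed amyloid-bearing mouse cortex, running DECOMPOSE-QSM on coarser voxels raises mean paramagnetic susceptibility (PCS) while lowering diamagnetic magnitude (|DCS|), so a group scanned at 90 µm can look richer in iron than one scanned at 30 µm. No such mismatch exists here, and I can compare the existing maps directly.

I will remove vessels and artifacts from the masks without knowing each animal's sex, then take one mean cortical PCS per mouse. I will estimate the female minus male difference with a 95% confidence interval, using Welch's t-test if the distributions look reasonable. Net susceptibility, |DCS| and the diamagnetic fraction, |DCS|/(|DCS|+PCS), will go in the same table.

My report will state that the values apply at 45 µm. If females come out higher, I will report higher cortical PCS, and suggest ferritin staining before anyone attributes it specifically to iron.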